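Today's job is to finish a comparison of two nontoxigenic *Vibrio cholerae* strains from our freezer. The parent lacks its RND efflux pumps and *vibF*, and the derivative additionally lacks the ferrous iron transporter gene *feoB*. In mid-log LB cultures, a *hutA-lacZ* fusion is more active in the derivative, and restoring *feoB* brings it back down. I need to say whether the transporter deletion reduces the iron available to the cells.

High *hutA* activity can arise when Fur releases the promoter for want of iron, or when CpxR activates it during envelope stress. Efflux mutants in LB take the second route, apparently because they retain the vibriobactin they make. Their other Fur targets stay flat, and extra iron misleads because it switches Cpx off too. With such strains I would need several Fur targets and a *cpxR* deletion before saying anything about iron.

Does that apply to mine? Both lack *vibF*, so neither makes vibriobactin, and removing its synthesis turns off the Cpx response to efflux loss. The pumps are also equally absent on both sides of the comparison. What differs is an iron importer, and complementation ties the effect to that gene.

I can therefore analyze this in the normal way. I will calculate Miller units for each independent culture, divide the derivative's mean by the parent's, and give a confidence interval, with the complemented strain alongside. My summary will say that the increase supports reduced iron availability after loss of *feoB* in this background in LB.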